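A typical G protein-coupled receptor crosses the membrane seven times. Yet some programs that count such crossings well on general benchmarks get about half of these receptors wrong. The reason is unknown, though a family's similar sequences could expose one weakness repeatedly.

With human serum, the transporter ABCA1 accounts for much of the cholesterol that stimulated macrophages release. Expect that share with mouse serum and you can overestimate it severalfold, possibly because mice have less of its preferred acceptor. In both cases, a number earned in one population is trusted in another.

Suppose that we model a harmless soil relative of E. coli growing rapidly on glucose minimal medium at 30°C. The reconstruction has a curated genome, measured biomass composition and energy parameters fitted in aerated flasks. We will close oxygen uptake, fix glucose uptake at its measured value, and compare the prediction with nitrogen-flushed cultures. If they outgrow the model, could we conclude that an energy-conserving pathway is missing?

The aerated flasks are our benchmark, or our human serum, and fermentation is the new population. The borrowed number is ATP maintenance, which absorbs whatever ATP the model makes but cannot otherwise spend. Probably in part because respiration is credited too generously, it can be inflated, leaving simulated fermenters too little for growth. The shortfall would not establish a missing pathway.

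In E. coli, total maintenance is about 70 mmol ATP/gDW/h in fast aerobic growth, but only about 20 anaerobically, almost regardless of growth rate. Laboratories' results are mixed, and for this relative the gap is only a suspicion. Test it by measuring anaerobic growth, uptake and secretion at several growth rates. With growth and succinate secretion fixed, find the maintenance that reproduces each uptake. Replace both aerobic parameters with the slope and intercept of that line, and check against acetate, ethanol and formate rates withheld from the fit.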